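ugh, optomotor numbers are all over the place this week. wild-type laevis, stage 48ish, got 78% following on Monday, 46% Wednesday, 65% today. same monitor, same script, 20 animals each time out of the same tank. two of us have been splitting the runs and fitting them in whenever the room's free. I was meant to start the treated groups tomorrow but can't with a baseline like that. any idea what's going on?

I'd check time since feeding first, since you're running whenever the room's free. Full tadpoles often swim too little to score, which drags down the percentage following. Move tomorrow's animals into clean medium without food today, about 24 hours before testing. Book a fixed slot, since activity also varies with the light cycle, and feed straight afterward.

Sampling noise could also explain much of this. If the true rate is about 63% and each of 20 animals gets a pass or fail, the standard error is about 11 percentage points, so 46%, 65% and 78% are unremarkable. If those are averages of repeated trials, a real day effect is more plausible, so look at the spread between individuals.

Then comes the difference between the two of you, in handling or in what you call following. Agree on a written rule, transfer gently and allow five minutes to settle. Also match water temperature, depth and room lighting, since a shared room changes and a monitor can warm the dish.

Today, sort the existing runs by operator, time of day and time since feeding, and if you have videos, check whether Wednesday's failures were sitting still, then both score the same 20 blind. Disagreement on the same clips means scoring, while agreement with consistently lower results from one person's runs suggests handling or their time slot.

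I'd delay by just one day, if the treatment timing allows. Tomorrow, run 20 fasted animals in one slot, alternating operators, with four one-minute trials each, two per direction. Score the fraction of swimming time spent going with the stripes, and record inactivity separately. That gives you much more information per tadpole. The best fast length is uncertain, so check that most swim and look healthy. If they clearly follow and reverse for both of you, go ahead. If they don't, try wider, slower stripes and check the tank's ammonia before moving to another clutch.

You don't need an identical baseline every day to start. Interleave treated animals with sibling controls in every session, with the groups fasted alike, coded and split evenly between you, and include day in the analysis. Use tomorrow's spread to set your group size, because 20 per group scored pass/fail will only reveal a very large effect.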